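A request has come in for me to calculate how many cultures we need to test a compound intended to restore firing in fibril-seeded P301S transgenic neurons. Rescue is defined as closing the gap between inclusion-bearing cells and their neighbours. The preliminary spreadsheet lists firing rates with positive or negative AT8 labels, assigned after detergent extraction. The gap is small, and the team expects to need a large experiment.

I cannot use that gap until I know what the negative label means. Extraction may have hidden widespread seed-induced AT8 staining. If a fraction f of neighbours is equally impaired, the gap is (1 − f) times the real deficit. Halving an effect roughly quadruples the required sample at the same variance. Worse, a compound that helped both groups might leave the gap unchanged.

The hidden staining is not well established, and experience differs across labs, so my first request is a pilot. We will fix seeded and unseeded P301S cultures in detergent-free 4% paraformaldehyde before permeabilising and labelling for AT8 and a neuronal marker. Should negative neurons be rare, we will cut the seed dose or incubation. Our fallback is an unseeded reference, which cannot demonstrate cell autonomy.

Then I need fresh firing data from mutant and wild-type cultures, with and without seeds. Staining images must include somata and neurites at both sensitive and low exposures, matched across groups.

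A pilot that separates seeded from unseeded cultures lets us stain recorded cells unextracted, confirming insoluble aggregates on extracted sisters. I will derive somatic intensity, neuritic intensity and puncta density limits from identically handled unseeded P301S cells, trying their 95th to 99th percentiles as unvalidated starting values. Someone blind to firing will assign three labels. Dense somatic aggregates mean inclusion-bearing, above-baseline diffuse or punctate signal alone means early pathology, and baseline signal in the soma and all traceable processes means apparently unaffected. I will model continuous AT8 burden too.

If AT8 is high with or without seeds, we will instead label inclusions blind by MC1, pFTAA or extraction, without an early category.

Finally, I will estimate class differences within coverslips across several thresholds and compare negative neighbours with unseeded P301S neurons. If the neighbours fall short, whether through undetected pathology or network effects, they cannot define full rescue. Only then can I choose the endpoint and calculate the sample size.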